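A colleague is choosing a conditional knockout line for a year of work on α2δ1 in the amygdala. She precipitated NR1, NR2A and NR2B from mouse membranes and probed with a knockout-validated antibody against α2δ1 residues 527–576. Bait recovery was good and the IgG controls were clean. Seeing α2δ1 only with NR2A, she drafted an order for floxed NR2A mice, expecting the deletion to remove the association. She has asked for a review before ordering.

Hold the order until all three precipitates have been scored with antibodies to the α2 N terminus and δ1. The choice of mouse rests on two blank lanes, and an internal antibody can detect the α2δ1 bound to one partner while missing that bound to another. Knockout validation establishes the identity of a visible band, but cannot show that every pool is visible. The NR1 blank is especially doubtful because assembled NR2A receptors also contain NR1.

1. Split each reduced eluate across replicate blots for the N-terminal, δ1 and original antibodies, including input and control IgG precipitate on each.
2. Use gradient gels and 0.2 µm PVDF, since α2 runs at 140–150 kDa and δ1 is only about 17 kDa without sugars. Select secondaries that avoid comigrating IgG chains.
3. Reserve some washed beads and heat them for 10 minutes at 100°C in phosphate buffer, pH 7.7, containing 0.5% SDS and 1% β-mercaptoethanol. Cool, add octylthioglucoside to 0.65%, and digest with PNGase F for 18 hours at 37°C alongside a mock reaction. Probe with both α2 antibodies, expecting a shift to about 100 kDa.
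4. Image entire lanes and list separately any band near 75 kDa, which may be degraded α2.
5. Divide internal by N-terminal signal for each precipitate, using unsaturated images. If the ratios differ, reload to equal N-terminal signal to distinguish unequal recognition from low sensitivity.
6. Accept association when N-terminal and δ1 signals both reproducibly exceed IgG. Record no detectable association only when every probe fails with the bait well captured.

Evidence for this antibody effect is limited, and glycosylation is only a proposed cause. Recovery of the missing band after digestion would support it, whereas a shift alone would not. The decision should rest on the additional antibodies. If they reveal α2δ1 with NR2B, deleting NR2A may leave much of the association intact.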